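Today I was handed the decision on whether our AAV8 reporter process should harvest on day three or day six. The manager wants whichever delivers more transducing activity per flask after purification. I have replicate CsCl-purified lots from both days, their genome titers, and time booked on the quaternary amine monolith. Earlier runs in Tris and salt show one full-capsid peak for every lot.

I'm tempted to multiply each yield by one common potency, but that assumes all full capsids are alike. Some display their negatively charged VP1-unique region, VP1u, and seem to transduce less well. Their density and genome are normal, and I don't know whether harvest day changes their share.

The old traces can't tell me, because without magnesium those particles mostly merge into the main peak. My key choice is 10 mM MgCl₂. I have no assurance that the familiar 2 mM works for AAV8.

I'll mix A from 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188, and make B the same plus 1 M NaCl. The feed gets diluted in A without magnesium to hold conductivity down, while equilibration and washing get complete A. Then I'll ramp linearly to roughly 250 mM NaCl and strip.

I expect empties first, ordinary fulls next, and the late population last. If the last two blur, I'll try small runs at 2, 5, and 10 mM magnesium. I'll cut away the late peak by where it elutes, since it can hold both empties and fulls and confuse A260/A280. Everything gets neutralized straight away, or days in alkali will delay normal capsids too.

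Each fraction should come back at the same conductivity on reinjection. I'll check intact particles with an anti-VP1u antibody, heating a positive control at 60°C for 15 minutes. Exposure is the main distinction, although the slight extra deamidation might still affect potency.

The potency evidence is weak, so I'll measure transduction over several matched genome doses. With late genome share f and relative potency r, removal gives a gain of 1/[1 − f(1 − r)] if activities add. That caps out near 1.2-fold when a sixth is late. Finally, I'll choose the day by main-pool genomes per flask multiplied by that pool's measured potency.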